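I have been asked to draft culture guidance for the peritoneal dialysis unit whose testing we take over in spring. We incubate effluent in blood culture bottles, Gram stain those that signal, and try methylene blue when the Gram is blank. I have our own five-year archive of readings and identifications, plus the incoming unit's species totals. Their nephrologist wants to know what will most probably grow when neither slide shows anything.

First I need each organism group's chance of getting past both slides. I will sort our archived isolates into those found on Gram, those found only with methylene blue, and those found only by culture, then divide the culture-only count by the group total. I must use the first recorded readings, since somebody may have amended a Gram after seeing the blue slide.

Next I will multiply each rate by that group's prevalence at the incoming unit and divide each product by the sum of the products. That gives my forecast among bottles that grow.

Simply forwarding their species ranking would assume that everything is equally easy to see. A group ten times rarer but missed twenty times as often would supply twice as many of these cases.

I will list Candida albicans separately, since it can dominate the double misses in adult blood cultures. I do not know whether that carries over to effluent and our stain. I will also check what fraction of each group's Gram misses the second slide recovers, and call the ranking unresolved if the intervals are wide.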